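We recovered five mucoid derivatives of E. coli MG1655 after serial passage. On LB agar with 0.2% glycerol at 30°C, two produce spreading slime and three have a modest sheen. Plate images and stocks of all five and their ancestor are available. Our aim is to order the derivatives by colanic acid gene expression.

Colony appearance arises from both the making of polymer and its release. Shed colanic acid is associated with spreading slime, whereas anchored material may give only a sheen. A modest-looking derivative could therefore have severalfold higher expression. We will record the ranking as undetermined until transcripts are measured.

1. We will grow independent cultures of every strain in broth matching the plate medium and temperature. We will sample exponential and stationary phases, since the order may change.

2. Before harvest, we will spin 1 ml at 3,300 × g for 10 minutes and divide mid-depth turbidity by starting turbidity. A ratio well above the ancestor's suggests anchored capsule. To exclude viscous medium, we will check that resistance survives dilution and that added ancestral cells pellet normally.

3. If any strain resists pelleting, we will extract RNA from whole culture for all strains. Discarding cloudy liquid could remove the cells we most need.

4. We will rank expression by *wza* RT-qPCR, with *rprA* as a second Rcs readout. Given near-perfect amplification efficiencies, fold change is 2^(−ΔΔCt), where ΔCt is target Ct minus 16S rRNA Ct, and ΔΔCt subtracts the ancestor's ΔCt.

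5. For total polymer, we will boil whole culture for 15 minutes, clarify, digest nucleic acids and protein, and dialyze. We will assay fucose against standards by the sulfuric acid and cysteine reaction near 400 nm.

6. For shed polymer, we will spin an unboiled aliquot at 15,000 × g for 30 minutes and process only the clear top zone. We will avoid filters, which can retain free polymer. Cell-free fucose divided by total fucose gives the shed fraction.

7. We will confirm that deleting *wcaJ* or *rcsB* removes both mucoidy and sedimentation resistance.

The link between shedding and appearance rests on little evidence, and broth may differ from agar. We will not assume that less slime means more activation, or that activation causes anchoring.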